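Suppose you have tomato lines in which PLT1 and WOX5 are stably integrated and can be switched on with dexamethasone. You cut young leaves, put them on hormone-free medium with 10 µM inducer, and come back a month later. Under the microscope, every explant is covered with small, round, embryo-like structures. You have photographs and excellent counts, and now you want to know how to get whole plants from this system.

Those counts arise because the whole explant sits on a supply of inducer, and tissue responds all over it. Unfortunately, in tomato these structures stop at the globular stage. They may compete with each other, or transgene expression may be too strong. Neither explanation is proven.

So take fresh explants and induce just a small patch. You will get fewer embryos, but they can become plants.

First, pipette 10 µl drops of sterile 1.6% alginate into excess 1% calcium chloride to form beads. Equilibrate them for over an hour in liquid Murashige and Skoog medium with vitamins, 20 g/l sucrose and 0.5 g/l MES, at pH 5.8. Then soak them in the same medium containing 10 µM dexamethasone.

Now comes the part that matters most. Lay young cotyledons or first true leaves on medium with no hormones and no dexamethasone, and put a bead on the upper surface. That bead is the only source of inducer. Loading time, bead number and exposure are unsettled, so my starting guesses are two hours in excess solution and one bead per explant, left until embryos appear.

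Look at about four weeks. If nothing responds, try fresh beads. If crowded globules stall, try earlier removal or a lower concentration. Harvest embryos once they have cotyledons and grow them without inducer, allowing roughly eleven weeks from induction to shoots.

The evidence here is qualitative, so check it yourselves against solvent-only beads and a few explants on dexamethasone medium. Score cotyledonary embryos and rooted plants per explant, because counting globules rewards the treatment that fails. And remember that a bead also lowers the total dose. We cannot yet credit localization itself, and brief or weaker induction through the medium remains untested in these lines.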